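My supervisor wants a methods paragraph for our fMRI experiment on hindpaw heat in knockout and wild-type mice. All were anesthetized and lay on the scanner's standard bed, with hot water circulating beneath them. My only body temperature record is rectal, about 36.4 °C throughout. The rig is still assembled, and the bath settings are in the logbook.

Writing "the paw was the only site heated noxiously" could be false. Floor heating replaces the body's heat deficit through one small patch, which can reach 44–47 °C while the back remains around 35 °C. Rigs differ greatly, so I will recreate our settings with an anesthetized mouse and put calibrated probes between skin and bed, directly over the pipes. Above about 39 °C, I will report a possible confound and warm the enclosure to around 36 °C in future. If I cannot measure, I will state that skin temperature went unmeasured and may have been noxious.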